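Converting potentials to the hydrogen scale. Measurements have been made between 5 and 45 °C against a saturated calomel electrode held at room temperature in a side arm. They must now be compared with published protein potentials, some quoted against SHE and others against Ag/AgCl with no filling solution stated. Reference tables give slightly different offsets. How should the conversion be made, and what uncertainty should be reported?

Add one constant offset to all the measurements, using the SCE potential at the temperature of the side arm. Because the reference stayed at room temperature, no correction for sample temperature is needed.

1. Use E(SHE) = E(measured) + 244 mV for a side arm at 25 °C. The offset rises by about 0.7 mV per degree of cooling, giving 247 mV at 20 °C. The other common 25 °C value, 241 mV, differs mainly in excluding the liquid junction contribution.

2. Check the SCE against a fresh or carefully stored reference in saturated KCl, using a high-impedance voltmeter. Agreement within 2 to 3 mV is satisfactory. Also check that the side arm stays at room temperature with the cell at 5 and 45 °C.

3. Take published SHE values as quoted, unless the authors give their offset, in which case adjust them to the same convention.

4. For unspecified Ag/AgCl, add 205 mV and allow ±10 mV. This covers saturated KCl (about 197 mV) and 3 M KCl (210 mV) at 25 °C. Flag the assumption, since 1 M KCl would give about 235 mV. The electrode model or the group's other papers often identify the filling.

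5. Report about ±5 mV for the SCE conversion, as an estimate covering calibration and junction potentials, and combine it in quadrature with the replicate uncertainty. The offset error cancels within the temperature series, although a small thermal junction contribution remains.

Compare values at matching temperature, pH and ionic strength where possible. Differences below about 15 mV from the unspecified Ag/AgCl values should not be interpreted.

A suitable methods statement is: "Potentials were measured in a non-isothermal cell against an SCE held at 25 °C and converted to SHE by adding 244 mV (estimated systematic uncertainty ±5 mV)." Substitute the actual room temperature and offset, and tabulate the raw values so that others can reconvert them.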